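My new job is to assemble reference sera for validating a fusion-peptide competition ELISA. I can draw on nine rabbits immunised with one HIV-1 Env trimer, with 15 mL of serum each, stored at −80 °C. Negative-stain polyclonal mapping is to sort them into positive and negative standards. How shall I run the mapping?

Certifying something as negative means trusting that my detector would have seen it amid everything else present. Any one capture molecule may fail that test, probably by showing mainly the prevailing binders.

Were I to map only on the immunogen, a serum with minor fusion-peptide antibodies could become a negative standard. The ELISA might then detect them correctly, and I would blame it for a false positive.

Since a related trimer can reveal just these antibodies, all nine sera get mapped twice. I need a stable, native-like relative, new to the rabbits, with the fusion peptide conserved and good serum binding. Each trimer gets its own overnight incubation, 15 µg with 0.5–1 mg Fab, followed by size exclusion. Fusion-peptide density on either makes a serum positive. Only sera blank on both become candidate negatives, which I'll confirm by epitope-mutant binding.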